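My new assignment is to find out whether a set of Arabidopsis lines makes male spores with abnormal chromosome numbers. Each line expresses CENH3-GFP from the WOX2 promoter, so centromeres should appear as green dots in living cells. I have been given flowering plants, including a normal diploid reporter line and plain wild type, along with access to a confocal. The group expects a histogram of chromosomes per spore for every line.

I should count only late uninucleate microspores, recognizable by their enlarged size, big vacuole and single nucleus. By then the reporter is visible and the chromatin is still loose enough to separate centromeres.

The thin-walled younger cells are tempting, but WOX2 labeling has not begun in them. What they usually show is one autofluorescent green dot, present from the meiocyte until the mid-uninucleate stage, even in wild type. I could record a healthy spore as having one chromosome. Older cells give doublets at mitosis, followed by nuclei too diffuse or compact to score.

Since this has not worked equally well in every lab, I will verify the timing first. Matched exposures across a bud series should reveal when wild type loses its dot and the diploid reporter gains clear ones.

Then I will section optically through each nucleus, aiming for three replicates of 100 or more spores per line. Each histogram gets compared with the diploid's, where I expect mostly fives and a minority of fours from merged signals. Extra dots are persuasive, but missing ones need support from meiosis II spreads and tetrad micronuclei.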